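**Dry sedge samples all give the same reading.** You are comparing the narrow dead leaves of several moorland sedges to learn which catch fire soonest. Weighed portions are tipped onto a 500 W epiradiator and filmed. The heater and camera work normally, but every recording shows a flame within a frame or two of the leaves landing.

Reduce the heating before concluding that the sedges are alike. Fine leaves can ignite on touching the disc, leaving no delay for extra replicates or faster filming to resolve. Support them on 2-mm wire mesh about 1 cm above it, aiming for 370–400 °C on a thermocouple at the empty mesh. Look for delays of a few seconds. These settings have limited support, from grasses, so try your own extremes first. Raise the mesh if ignition remains immediate, lower it if leaves merely smoulder, and then use one height throughout.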